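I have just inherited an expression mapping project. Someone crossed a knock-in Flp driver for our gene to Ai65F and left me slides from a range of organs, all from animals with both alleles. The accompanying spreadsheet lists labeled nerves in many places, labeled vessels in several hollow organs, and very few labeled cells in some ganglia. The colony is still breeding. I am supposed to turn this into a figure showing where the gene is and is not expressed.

What would these slides look like without Flp? Nothing in the box tells me, and that is the largest gap. Ai65F brings its own promoter and can light up vessels in the trachea, bladder and gut unaided. More animals or an anti-DsRed stain would only confirm that tdTomato is there. For now, I will pencil in the vessels as likely background.

My first job is to get reporter-only animals and section every organ that will appear in the figure. I want equal reporter copy number, a shared staining run and identical exposures. One clean organ will not excuse me from checking the others.

Then I will compare cell type by cell type, because the nerves could disappear in controls while the vessels beside them stay red. Whatever stays red comes off the figure, with a sentence explaining that it did not require Flp. That would not prove the gene is silent there. I would need something like in situ hybridization to find out. I also know that the evidence for this background is slim and its mechanism unknown, so if my control vessels are clean, I will follow the signal up as driver-dependent.

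Only then can I entertain developmental expression, and only for Flp-dependent cells. An absent adult transcript would not distinguish history from leak.

The "is not expressed" half needs separate work, since this cross could be efficient in one tissue and miss most expressing cells in another. For each tissue, I will score transcripts or agonist responses in both red and dark cells. Double positives over all red cells gives me predictive value. Double positives over all assay-positive cells gives me sensitivity, which must be high before I interpret darkness.

For the sparse ganglia, I will repeat the functional test in intact tissue to rule out culture effects, then try another reporter. Similar sparseness would implicate the driver. Homozygosity might help, but that is only a guess.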